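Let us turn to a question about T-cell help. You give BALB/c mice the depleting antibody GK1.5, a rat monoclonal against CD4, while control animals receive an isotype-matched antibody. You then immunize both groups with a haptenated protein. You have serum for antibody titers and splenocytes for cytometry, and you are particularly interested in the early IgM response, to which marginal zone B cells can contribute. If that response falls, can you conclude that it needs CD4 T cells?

Begin by asking which cells the injected antibody can bind. There is a setting in which that question changes the whole interpretation. In the rat spleen, most marginal zone B cells have CD4 on their surface, nearly half at roughly the T-cell level. Treat a rat with depleting anti-CD4 and you may lose those responders along with their helpers, even though follicular B cells remain.

Now look at who received our injection. These animals are mice, and mouse marginal zone B cells do not carry CD4. The word "rat" in the description tells you only where the antibody was raised. So we can run the conventional analysis.

First, confirm that the depletion worked. Gate live, single, CD3-positive cells and count the CD4 population. Use a detection clone that GK1.5 does not block, such as RM4-4, so that coated cells are not mistaken for missing cells.

Second, turn percentages into numbers per spleen by multiplying each population's fraction of live cells by the total live count. Removing T cells raises the percentage of B cells even when their number stays the same.

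Third, measure hapten-specific IgM in serial serum dilutions, with both groups represented on each plate and the same endpoint rule for every sample.

Fourth, compare log titers between depleted and control animals, treating each mouse as one observation, and report the difference with its confidence interval.

Finally, interpret it in the ordinary way. If depletion was thorough and the titer falls, you have evidence that the response depends on CD4 T-cell help. If the titer holds, the response can largely proceed without that help under these conditions. You have no reason here to change the depleting antibody or to add an arm for its direct removal of marginal zone B cells.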